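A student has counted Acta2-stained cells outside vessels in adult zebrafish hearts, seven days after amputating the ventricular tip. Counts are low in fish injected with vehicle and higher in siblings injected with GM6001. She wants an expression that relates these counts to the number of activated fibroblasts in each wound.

Equating the two could misassign essentially the whole increase. Let F be activated fibroblasts, p their Acta2+ fraction, and N all other nonvascular Acta2+ cells. The count is A = pF + N.

Here fibroblasts induce postnb and fn1a/b without detectably inducing acta2, and GM6001's extra Acta2+ cells lack a col1a2 reporter. Hence pF is near zero and A ≈ N, which neither measures F nor justifies "myofibroblast-like".

Only one reporter supports this, so co-label and estimate pF/A as double-positive cells divided by A. Obtain F separately by counting independently labelled fibroblasts expressing postnb and fn1a/b.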